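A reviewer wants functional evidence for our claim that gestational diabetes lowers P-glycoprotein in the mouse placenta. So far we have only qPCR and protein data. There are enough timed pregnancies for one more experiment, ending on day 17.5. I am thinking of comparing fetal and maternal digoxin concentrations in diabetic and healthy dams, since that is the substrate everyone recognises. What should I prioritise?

Make paclitaxel your substrate before you commit that last cohort. In mice, the pump faces the interface between two syncytial layers, and gap junctions seem to carry narrow, poorly permeable compounds past it. That mechanism remains provisional, but expect total P-gp loss to lift the digoxin ratio by less than half, while bulky, lipophilic paclitaxel should rise around sevenfold. A flat digoxin result would tell your reviewer little.

Size the groups for a fold change of R/[1 + a(R − 1)], with R the effect of knockout and a the surviving fraction of activity.

Begin a subcutaneous infusion on day 15.5 at roughly 3 µg/h, establish that it reaches steady state, and collect both plasmas after 48 hours. Your assay should reach 0.2 ng/mL.

Because diabetes may change binding, obtain unbound fractions (fu) for each group by equilibrium dialysis. Report (fetal concentration × fetal fu)/(maternal concentration × maternal fu).

If animals allow, add inhibitor-treated dams to check sensitivity and attribution, and present labyrinth MDR1A and MDR1B levels alongside.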